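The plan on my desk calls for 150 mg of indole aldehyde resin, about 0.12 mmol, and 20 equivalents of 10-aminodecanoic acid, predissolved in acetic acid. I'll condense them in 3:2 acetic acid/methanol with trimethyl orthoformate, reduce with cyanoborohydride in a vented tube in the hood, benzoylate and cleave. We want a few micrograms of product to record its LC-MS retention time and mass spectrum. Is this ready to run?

Poor solubility is the obvious concern, but the amino acid goes in already dissolved.

What catches my eye is a reactive water scavenger sitting with both coupling partners. Such a helper can lower conversion if it reacts with them too. Whether or not that is the explanation, orthoformate in this system gives about one third of the loading obtained with a large excess of 3 Å sieves, removed before reduction. For a preparative batch, that would decide my choice.

To spoil this job, though, the loss would have to change what we are measuring or leave too little to detect. Retention time and mass belong to the molecule, however many resin sites carried it. Even one percent of nominal capacity would be over a micromole, or hundreds of micrograms of product, and we need only a few. I may well get the lower loading, and I'll have the same answer. I'll run it as written.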